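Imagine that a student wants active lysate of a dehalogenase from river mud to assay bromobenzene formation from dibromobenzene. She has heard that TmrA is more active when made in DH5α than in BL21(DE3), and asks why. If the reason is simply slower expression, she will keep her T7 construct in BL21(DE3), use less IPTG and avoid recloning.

Question 1. Is the cause understood well enough to justify her shortcut?

No. Gentler expression might help folding, but that has not been demonstrated. TmrA gives about fivefold more product in DH5α even when both hosts carry identical trc plasmids, so the choice of promoter cannot account for that difference. She should reclone into pTrcHisA, with a codon-optimized, His-tagged gene, and let a direct comparison choose the host for her enzyme.

Question 2. Should she bother with the T7-driven B12 uptake plasmid pRSFDuet-BtuCEDFB in DH5α?

Yes. Nobody knows how it helps in a strain without T7 polymerase, but it approximately doubles TmrA's cobalt, iron and activity. Her cultures should therefore cover both hosts, each with and without it, plus a TmrA control.

Question 3. How does she run the comparison and act on it?

She grows aerated Terrific Broth cultures at 37 °C with ampicillin and, where the helper is present, kanamycin, both at 50 µg/mL. Hydroxocobalamin goes in to 1 µM at OD600 0.4–0.6. At 0.8–1.0, she chills and seals them, purges with nitrogen for an hour, and adds cysteine, ammonium ferric citrate and 1 mM IPTG. They shake for 12 hours at 15 °C.

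Working anoxically, she lyses equal cell masses at 10 mL per gram in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 5% glycerol and 0.1% Triton X-100. Each headspace-free 2 mL assay receives 500 µL of cleared lysate, 50 mM Tris-HCl, 2 mM titanium(III) citrate, 2 mM methyl viologen and substrate, which is 1 mM chloroform for TmrA. She reads product early and after a night at room temperature.

Failure everywhere sends her to oxygen exclusion and the reductant. Activity from TmrA alone sends her to solubility, cobalt and other substrates. Otherwise she adopts the best combination and measures cobalt per mole of purified protein. If she has time for only one culture, she should choose DH5α with the helper.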